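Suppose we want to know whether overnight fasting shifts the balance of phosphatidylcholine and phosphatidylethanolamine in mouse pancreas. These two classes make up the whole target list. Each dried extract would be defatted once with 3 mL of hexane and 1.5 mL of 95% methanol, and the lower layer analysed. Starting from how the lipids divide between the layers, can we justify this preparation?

The amount of a lipid available for measurement equals its starting amount multiplied by the fraction that stays in methanol. A partition therefore suits any target for which that fraction is high.

Water becomes a problem when the targets include ceramides, whose methanol signal in this pancreas partition falls by more than half at 5% water compared with none. Here, both targets are major phospholipids, which stay mostly in methanol at that water content, while triglycerides go mostly into hexane. It follows that the preparation is suitable, so use 95% methanol as planned.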